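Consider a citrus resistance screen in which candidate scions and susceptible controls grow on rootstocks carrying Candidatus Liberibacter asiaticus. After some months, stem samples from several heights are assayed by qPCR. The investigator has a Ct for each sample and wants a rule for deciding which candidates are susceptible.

Stem DNA can come from bacteria multiplying locally or, probably, arriving from the rootstock, and dead cells also amplify. Thus:

signal = locally grown live cells + imported live cells + dead cells.

Susceptibility concerns the first term, but Ct reflects the sum. Even tips can read positive, occasionally at control levels, without leaf infection or transmission, so neither height nor threshold separates the terms. Instead, test leaves repeatedly, graft apical budwood onto healthy sweet orange, and finally cut back and test regrowth. Call susceptibility only for reproducible leaf infection or transmission comparable to controls.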